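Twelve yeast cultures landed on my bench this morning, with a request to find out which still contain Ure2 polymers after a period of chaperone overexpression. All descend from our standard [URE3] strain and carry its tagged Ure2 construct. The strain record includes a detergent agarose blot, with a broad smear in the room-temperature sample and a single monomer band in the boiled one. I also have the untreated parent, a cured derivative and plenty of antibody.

Do I have any reason to distrust an unheated lane? I would if this were a domain from another species or an untested truncation. Such proteins can make amyloids that partly withstand boiling or only enter agarose afterward, and I would then run everything both ways and count a smear in either lane.

Here, though, the record shows that this very construct, in this prion strain, migrates without heat and dissolves with it. I am only asking whether those known polymers are still present. The standard assay will do, and I can skip the twelve boiled partners.

1. I'll grow the twelve cultures and both controls under matching conditions, lyse them and equalize total protein.
2. I'll remove debris at 1,600 g for 10 minutes, which is gentle enough to leave polymers in the supernatant.
3. I'll add glycerol-containing Tris-acetate-EDTA sample buffer, ending at 1% SDS and 50 mM DTT, and let the tubes stand at room temperature for about 7 minutes. Boiling these would wipe out the signal I need.
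4. I'll run all fourteen on 1.8% agarose containing 0.1% SDS, transfer from the wells down and probe for the tag.
5. I'll check for a smear in the parent and monomer alone in the cured derivative before reading the rest.

A culture with a smear still contains Ure2 polymers, whether or not monomer accompanies it. A culture with a clear monomer band and no smear has none detectable under these conditions. If a lane has no migrating signal, I'll leave it unscored while I check expression, the discarded pellet and the transfer.

The report can be a simple list of which cultures retain polymers, with the blot attached and a note that I used conventional scoring because this construct's behavior is already established.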